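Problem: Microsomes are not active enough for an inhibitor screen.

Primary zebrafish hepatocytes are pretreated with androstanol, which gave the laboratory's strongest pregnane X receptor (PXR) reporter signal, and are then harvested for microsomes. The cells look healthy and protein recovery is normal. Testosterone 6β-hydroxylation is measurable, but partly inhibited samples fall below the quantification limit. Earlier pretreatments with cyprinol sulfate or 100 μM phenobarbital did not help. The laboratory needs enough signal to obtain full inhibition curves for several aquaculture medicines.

Likely cause: The inducer was selected by reporter signal, which can misrank the enzyme activity attainable in hepatocytes. Steroids such as androstanol and bile salts such as cyprinol sulfate may underperform. Phenobarbital can give roughly double the activity obtained with androstanol, even though fish have no constitutive androstane receptor. It needs millimolar concentrations, however, so 100 μM misses most of its effect.

Remedy: Select the pretreatment again in the hepatocytes themselves.

1. Use the reporter curves only to place the concentration ranges. Center androstanol near 20 μM. Above all, extend phenobarbital to about 3 mM, with several points around 1 mM.

2. Treat cells from one preparation for 48 hours, including matched vehicle controls. Check viability and discard concentrations that harm the cells.

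3. Wash out the inducer and measure 6β-hydroxytestosterone formation per minute per milligram of protein. Do not pool it with the 15α, 16α or 16β products, which are not expected to rise.

4. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration, EC50 as the half-maximal concentration and n as the Hill slope. Choose the inducer by its maximum, and use its curve to set the dose.

5. If androstanol remains weak and you want to know why, measure the parent compound in the medium over time, or replenish it in parallel wells. Rapid loss, or better induction after replenishment, would support depletion. Clearance by hepatocytes is a plausible but unproven explanation.

6. Prepare a small batch of microsomes with the best pretreatment. Confirm that product remains quantifiable at the deepest inhibition you need to measure before starting the screen.

Limits: Evidence for the phenobarbital advantage is thin, so let your own curves decide. If the gain is insufficient, improve detection or lengthen the reaction within its linear range. Repeat the selection if you change substrate, because inducer rankings depend on the reaction measured.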